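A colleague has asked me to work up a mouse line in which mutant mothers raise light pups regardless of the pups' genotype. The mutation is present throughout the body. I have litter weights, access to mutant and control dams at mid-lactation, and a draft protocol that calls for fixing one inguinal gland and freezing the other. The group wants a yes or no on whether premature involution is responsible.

What catches my eye is that both samples are #4 glands, although the litter lives off all five pairs. Positions can regress independently, and thoracic #3 can be involuting while #4 gives normal markers. This protocol can't support a "no".

I'll rewrite it with #3 and #4 as equal, separate samples from every dam, however small they look. I'll photograph every pair first and also take anything abnormal, with a matching control. Each position gets fixed and frozen tissue, alveolar and nuclear counts, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Genotypes get compared at the same position, with one value per dam.

Fewer alveoli with more pSTAT3, more death and less pSTAT5 would convince me at either site. I'd then want suckling records to check for abandonment, and virgin and late-pregnant tissue to check development. Two normal positions would push me toward milk quality, let-down or maternal behavior.

There's too little evidence to say how often the positions disagree. Looking at both is how I'll find out here.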